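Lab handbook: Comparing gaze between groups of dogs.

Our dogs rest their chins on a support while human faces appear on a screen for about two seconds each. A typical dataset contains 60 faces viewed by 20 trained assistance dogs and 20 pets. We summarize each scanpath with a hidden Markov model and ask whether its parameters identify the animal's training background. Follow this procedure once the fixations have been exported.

1. **Record at least ten seeds before fitting, and carry out the complete analysis with each.** This step matters most. A handful of fixations can support several model solutions, and the random start determines which you get. The resulting differences can decide significance even after averaging across faces.

2. **Use one state count and one ordering convention throughout.** Otherwise a feature column means different things for different dogs.

3. **Begin with the leading principal component alone.** Forty animals cannot support many features, and surplus features amplify leakage. Use nested cross-validation to justify any additions.

4. **Cross-validate face by face, learning every transformation and the classifier from training dogs.** Do not standardize pets and assistance dogs separately, because that puts label information into the features.

5. **For each seed, permute backgrounds among dogs about 2,000 times and cross-validate again.** A dog keeps its assigned label across all faces because its trials are related. The p-value is one plus the number of permutations scoring at least as well as the real labels, divided by one plus the number of permutations. Permutations reuse the fits, so they cannot replace step 1.

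6. **Inspect the permuted accuracy itself.** Equal groups should give about 50%. A clearly higher figure is a reason to audit the pipeline for leakage.

7. **Report mean, median, permuted accuracy and p for every seed.** Showing only the best run rewards luck. Label a result fragile when the seeds disagree on significance. When they agree, claim computational stability only, since the dogs are the same.

8. **Analyze fixation number and duration alongside the models.** Poor classification does not establish that the groups look at faces alike.

How much seeds matter for canine recordings is uncertain, and longer trials or stronger effects may be steadier. The table from step 7 answers that for your dataset.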